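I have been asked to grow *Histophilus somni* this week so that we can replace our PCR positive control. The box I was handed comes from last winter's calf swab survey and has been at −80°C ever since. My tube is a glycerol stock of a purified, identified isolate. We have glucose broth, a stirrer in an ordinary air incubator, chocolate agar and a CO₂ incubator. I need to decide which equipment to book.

I should book the CO₂ incubator and use chocolate agar, as the manuals advise. Their requirements can mislead when the inoculum is a whole swab, from which *H. somni* can rise late in aerated glucose broth, possibly helped by host material or other bacteria. My tube contains a purified isolate, so pure-culture requirements are exactly the ones that apply. I will streak it, incubate at 35–37°C in 5–10% CO₂, and collect colonies after one or two days. With nothing else growing, visible growth tells me when to harvest.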